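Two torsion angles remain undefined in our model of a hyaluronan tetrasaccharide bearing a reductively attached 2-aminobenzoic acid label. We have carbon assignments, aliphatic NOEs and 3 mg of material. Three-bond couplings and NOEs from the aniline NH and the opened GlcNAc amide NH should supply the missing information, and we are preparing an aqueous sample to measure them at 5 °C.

Exchange at rate k broadens each line by k/π hertz, obscuring couplings. Equating the aniline's rate, kA[H+], with the amide's, kB[OH−], gives pH = [pKw + log10(kA/kB)]/2. Tenfold errors in both constants can shift this by one unit, so the generic prediction of 7.5 to 8 cannot bound your search. The amide can remain useful at 9.4, the best starting guess, though one resting on thin evidence. Titrate from 6 to about 10 at 5 °C, finely above 8.5, and measure where the weaker NH looks best. Then check that proton and carbon shifts match those at pH 6 before applying the torsions near neutrality.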